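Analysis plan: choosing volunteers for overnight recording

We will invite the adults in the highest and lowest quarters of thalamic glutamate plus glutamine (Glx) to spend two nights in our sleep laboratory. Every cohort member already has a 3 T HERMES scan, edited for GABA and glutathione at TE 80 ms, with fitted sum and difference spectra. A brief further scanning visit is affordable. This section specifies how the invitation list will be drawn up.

Invitations will follow new short-TE PRESS measurements in the same voxel. Although the HERMES sum keeps all transients without subtraction, its Glx usually has a higher between-subject coefficient of variation than GABA-difference Glx and can track linewidth. Neither dependably reproduces the PRESS ordering, so either could put volunteers in different quarters, however we rescaled it.

Because evidence varies between laboratories, we will check SD/mean and linewidth correlations ourselves. An existing estimate may replace further scans only if our paired data give a consistency intraclass correlation with PRESS above about 0.75.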